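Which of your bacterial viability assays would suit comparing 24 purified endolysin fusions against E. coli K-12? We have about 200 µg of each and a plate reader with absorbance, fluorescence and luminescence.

I'd screen all 24 with a luminescent ATP assay such as BacTiter-Glo, then confirm the best five or six by colony counts. It is sensitive and uses little protein. For a 35 kDa fusion, a twofold series from 5 µM in 100 µL wells takes about 105 µg in triplicate.

Wash mid-log cells into 20 mM HEPES, pH 7.4, and treat about a million CFU/mL for an hour at 37°C. Match storage buffer across wells, and include untreated, cell-free and polymyxin B controls. Read in white plates. ATP released by lysis can mask killing, so pilot an apyrase treatment, or measure and subtract the supernatant signal.

The alternatives suit different aims:

- SYTOX Green is best for comparing speed, although a cationic peptide can give a signal through membrane damage alone.
- Regrowth at OD600 is cheapest. Dilute treated cells into broth and compare the delay with that of known inocula.
- Turbidity loss with chloroform-treated cells shows whether an inactive fusion still has a working enzyme.

Before adding ATP reagent, take 10 µL from the highest-dose wells, dilute serially and spot onto agar. This costs no extra protein and separates strong candidates that all reach the assay's background. If little is killed, retest with 0.5 mM EDTA, alongside an EDTA-only control, to see whether the outer membrane is the barrier.

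One buffer and time point can miss an active fusion. Before dropping any, try 5 µM in 50 µL of 20 mM HEPES and Tris, each at pH 7.4 and 8.0 (35 µg in all), plating at 3, 6 and 12 hours against matched controls. Rank candidates only under the same conditions.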